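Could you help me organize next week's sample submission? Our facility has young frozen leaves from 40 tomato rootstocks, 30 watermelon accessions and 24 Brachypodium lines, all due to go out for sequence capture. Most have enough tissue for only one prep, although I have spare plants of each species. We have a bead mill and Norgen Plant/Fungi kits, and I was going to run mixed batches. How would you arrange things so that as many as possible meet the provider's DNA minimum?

Batch them by species, because they need different lysis temperatures.

Give the tomato and watermelon powders ten minutes at about 25°C, inverting two or three times. With this CTAB kit, the prescribed 65°C can forfeit about a third of their recoverable DNA and tends to worsen A260/A230. One possible reason is that hot buffer extracts contaminants that interfere with the column.

Keep Brachypodium at 65°C for ten minutes, since it may lose around a quarter of its yield unheated. All other steps stay as printed.

These expectations rest on limited work, so spend Monday on your spare plants. For each species, weigh about ten powders into matching halves and vary only temperature. Calculate exp(mean(ln(unheated/heated))) from fluorometric yields, species by species, as pooling could conceal the grass going the opposite way. Check gel integrity and aim for A260/A230 of 2.0–2.2.

Then extract the real samples under each species' better condition and quantify them individually. Send a few ahead, because unheated extracts have not been validated for sequence capture.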